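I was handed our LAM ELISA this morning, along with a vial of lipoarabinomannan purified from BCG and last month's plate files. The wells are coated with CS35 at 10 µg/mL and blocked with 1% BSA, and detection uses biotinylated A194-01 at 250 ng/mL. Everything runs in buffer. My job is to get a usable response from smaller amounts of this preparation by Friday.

My instinct is to protect the lipid, since clustered LAM ought to bind avidly. But keeping it native also preserves succinate esters on the very termini my antibodies need. Those probably obstruct binding, and stripping them should bring the plateau down about eight- to tenfold in concentration. Losing the fatty acids would worry me if LAM had to stick to bare plastic, but CS35 does the holding here.

I'll split the vial and combine half, volume for volume, with 0.5 N NaOH. Two hours at 37 °C is only a conventional starting point. Then I'll add equimolar acid and desalt. The other half gets identical handling with the acid and base combined beforehand. I must measure carbohydrate afterward so that column losses don't distort the comparison.

I'll run twofold series, with four extra low points for treated LAM, and compare EC50 values. Detection limits need their own calculation from blank mean plus three standard deviations. If nothing moves, I'll recheck recovery and look for leftover succinate by proton NMR near 2.4–2.6 ppm.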